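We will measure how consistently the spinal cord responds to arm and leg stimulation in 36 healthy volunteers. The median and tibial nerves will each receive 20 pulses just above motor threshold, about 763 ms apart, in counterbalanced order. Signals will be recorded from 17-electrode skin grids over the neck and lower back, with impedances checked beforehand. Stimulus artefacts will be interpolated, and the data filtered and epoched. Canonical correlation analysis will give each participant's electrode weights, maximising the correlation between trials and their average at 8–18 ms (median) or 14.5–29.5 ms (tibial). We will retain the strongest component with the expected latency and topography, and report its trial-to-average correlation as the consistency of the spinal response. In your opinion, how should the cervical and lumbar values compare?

The spinal potential reaches the skin at roughly a microvolt, usually smaller over the lower back, mixed with much larger cardiac and muscle activity. Interpolation removes the stimulus artefact, but filtering leaves whatever noise shares the response's band. Averaging 20 trials reduces that noise only about 4.5-fold, whereas these responses normally need hundreds of trials or more. A few heartbeats landing in the window could dominate the average.

That noisy average then becomes the target. Each trial contributes to it, so pure noise already gives a trial-to-average correlation near 0.22, one over the square root of 20. Canonical correlation analysis then adjusts 17 weights to raise that figure on the same data. With a bandwidth of a few hundred hertz, your windows hold only around five to twelve independent time points, leaving ample freedom to fit chance agreement. My rough estimate is that noise alone would score 0.4–0.6, which could match or exceed the true consistency. Selecting by latency offers little protection because the fit was made in that window, and checking topography only partly helps.

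The bias won't cancel between sites either. The median window is 10 ms and the tibial 15 ms, so the cervical fit has fewer independent points and probably a higher chance level. The noise also differs between grids. Having 36 volunteers simply estimates these biases more precisely.

I would therefore expect both values to look respectable and fairly similar, perhaps with cervical slightly higher, but largely because of overfitting. Their difference would not tell you which response is more consistent. Collect on the order of 1,000–2,000 pulses per nerve, about 13–25 minutes, and remove cardiac artefacts. Fit the weights and template on some trials and score the others, then repeat the whole procedure on stimulus-free epochs. A remaining cervical advantage is plausible, though it would partly reflect better signal-to-noise.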